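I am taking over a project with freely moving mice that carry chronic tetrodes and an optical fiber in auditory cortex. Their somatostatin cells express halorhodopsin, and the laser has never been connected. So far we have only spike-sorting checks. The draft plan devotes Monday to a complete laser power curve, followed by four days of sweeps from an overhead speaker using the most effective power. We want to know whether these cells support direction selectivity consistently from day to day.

Monday is the part I need to change. Awake cortex depends on inhibition to keep recurrent excitation stable, and silencing too much of it can eliminate sound responses and leave irreversible bursting. With implants, I would carry any lasting change into the rest of the week. Laser-on and laser-off trials might agree simply because the activity these cells normally control was already disrupted.

First, I will record spontaneous firing and reference sweeps before connecting the laser. I expect sustained activity. If it is already sparse and bursty, I should look for injury from the implant.

Next, with the speaker silent, I will give brief pulses from a very low power and stop at the first setting that clearly raises population firing. My working range for 100 × (on − off)/off is 25–100%. That setting stays fixed for that mouse, and I will skip the rest of the curve. Surface intensities will not transfer to an implanted fiber, so the spikes must tell me how strong the suppression is.

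For testing, I will interleave laser-on and laser-off sweeps at roughly 5–40 octaves/s. Light will begin 500 ms before the sound and end 300 ms after it finishes. Within each condition, I will subtract the rate in the 200 ms before onset, set negative responses to zero, and calculate |U − D|/(U + D) from the upward and downward responses.

The lasting change has no known threshold, and other groups have had varied outcomes with bright light, so my own records must decide. After calibration and at both ends of every session, I will compare laser-off rates, burstiness, and evoked responses with the original baseline during similar behavior. If they shift persistently, I will treat a null as uninformative and repeat gently in unexposed animals before considering more power.

I expect only a partial loss of selectivity, since some may arrive from subcortical inputs. Even with stable recordings, a null under partial suppression would not exclude a role.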